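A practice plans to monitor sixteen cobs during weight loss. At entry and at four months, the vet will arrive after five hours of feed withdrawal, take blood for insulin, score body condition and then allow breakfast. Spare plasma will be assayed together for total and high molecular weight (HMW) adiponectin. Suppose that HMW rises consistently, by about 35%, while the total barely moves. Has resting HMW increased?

A fraction is shifting beneath a quiet total, and totals can conceal a fraction's brief response to sampling conditions. Borrowed insulin plasma invites that concern, since an in-feed glucose test lifts HMW adiponectin by a similar amount within two hours, making post-test and resting values incomparable.

That artefact requires a glucose meal before the draw. These cobs receive none, and both samples follow the same five hours without feed. The insulin tubes are therefore already matched resting samples. Analyse the paired differences as usual, and report that resting HMW adiponectin increased over the four months.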